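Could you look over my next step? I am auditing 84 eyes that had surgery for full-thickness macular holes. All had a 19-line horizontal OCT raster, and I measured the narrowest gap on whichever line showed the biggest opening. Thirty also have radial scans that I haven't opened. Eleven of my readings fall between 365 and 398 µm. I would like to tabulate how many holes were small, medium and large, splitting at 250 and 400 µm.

Many of those eleven are probably large. You want the narrowest gap along the hole's widest direction, and about three quarters of the time that direction is oblique or vertical. Expect your raster to fall short by around 50 µm.

1. Open the thirty radial sets and discard any that are off center. At 1:1 µm scaling, find each hole's widest meridian and measure its waist parallel to the pigment epithelium, clear of any operculum. Group these eyes directly.
2. Average the radial-minus-horizontal differences, and see whether they change with hole size. This matters because the usual allowance of 45 to 50 µm rests on thin evidence and is probably too big for dense volumes.
3. Add your offset to the raster-only readings to assign probable groups, looking closely at those just below either cutoff. Individual differences scatter by roughly 60 µm, so list the raw width and scan mode alongside.
4. Use the unadjusted horizontal widths whenever you compare your closure rates with trials that measured horizontally.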